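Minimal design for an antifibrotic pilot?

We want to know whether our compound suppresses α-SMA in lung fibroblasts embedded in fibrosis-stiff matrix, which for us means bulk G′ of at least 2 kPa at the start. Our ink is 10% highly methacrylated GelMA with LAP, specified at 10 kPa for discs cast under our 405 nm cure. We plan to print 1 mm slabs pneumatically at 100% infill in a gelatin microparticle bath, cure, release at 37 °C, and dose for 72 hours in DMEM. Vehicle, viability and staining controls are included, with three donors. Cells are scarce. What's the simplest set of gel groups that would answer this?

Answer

Your question is whether the compound works in a stiff gel, so vehicle versus compound within each donor is the essential comparison. A soft arm would tell you whether stiffness caused the activation, which you aren't asking, and it would use up scarce cells. Dense GelMA can keep fibroblasts rounded and α-SMA low, but your vehicle and staining controls will show whether there is a signal to suppress. Drug access doesn't worry me much either, as a typical small molecule crosses a 1 mm hydrogel within hours.

What does bother me is applying the 10 kPa figure to the prints. A cast disc cures with all its polymer and initiator in place. Your filaments sit uncured in a watery bath, and LAP is small enough to diffuse half a millimetre in minutes, so an appreciable share can escape before the light comes on. Bath fluid and gelatin particles also get trapped between strands, even at 100% infill. That gelatin has no methacrylate groups and melts out at 37 °C, leaving pores and weak seams.

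Would a fivefold margin absorb that? It might, but modulus falls steeply with dilution and incomplete crosslinking, and voids lower it further. If the specification is a compressive modulus, it corresponds to a G′ of only about 3.3 kPa to begin with. Dropping below 2 kPa is thus a real risk, and none of your controls would reveal it.

Nothing in this pilot needs a printed shape, so I'd cast the cell-laden ink as small 1 mm discs under the specified cure, which also saves the cells lost in the cartridge. Run two groups, vehicle and compound, across your three donors with the existing controls. Before committing cells, measure G′ on a few acellular discs, diluted as the cell suspension would dilute them and equilibrated in DMEM at 37 °C. I'm fairly confident they will clear your threshold, and then those two groups are enough.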